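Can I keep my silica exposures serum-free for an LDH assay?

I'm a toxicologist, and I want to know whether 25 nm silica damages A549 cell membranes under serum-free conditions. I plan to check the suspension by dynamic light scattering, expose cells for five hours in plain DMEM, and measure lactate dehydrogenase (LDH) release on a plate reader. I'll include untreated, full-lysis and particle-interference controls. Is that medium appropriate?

Yes. Omitting serum causes trouble when you need to count particles in images. Silica that looks dispersed in suspension still forms micrometre-sized clumps on A549 cells, which saturate a STED detector and prevent counting. Your readout is released enzyme activity, so it never requires telling one particle from another. Serum-free exposure is also the very condition you are asking about, and any clumping on the cells is part of that exposure. Adding serum would answer a different question. Keep the plain DMEM and run the LDH assay with the controls you listed.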